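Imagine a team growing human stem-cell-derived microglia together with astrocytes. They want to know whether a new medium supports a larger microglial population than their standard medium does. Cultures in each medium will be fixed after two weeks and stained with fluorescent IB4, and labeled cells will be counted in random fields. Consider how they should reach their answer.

**1. What could a hasty count get wrong?**
It could mistake rounder cells for more cells. In fixed mixed rat cortical cultures, IB4 misses ramified microglia. Human cultures remain an open question.

**2. How can the team find out?**
They should co-stain with Iba1, which labels both shapes, score IB4 alone, then reveal Iba1 and count missed cells. Both media need checking, since shape may differ between them.

**3. Which count should they report?**
IB4 totals are adequate if both stains mark identical cells in both media. Otherwise they should report Iba1 totals, using IB4 only for round cells.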